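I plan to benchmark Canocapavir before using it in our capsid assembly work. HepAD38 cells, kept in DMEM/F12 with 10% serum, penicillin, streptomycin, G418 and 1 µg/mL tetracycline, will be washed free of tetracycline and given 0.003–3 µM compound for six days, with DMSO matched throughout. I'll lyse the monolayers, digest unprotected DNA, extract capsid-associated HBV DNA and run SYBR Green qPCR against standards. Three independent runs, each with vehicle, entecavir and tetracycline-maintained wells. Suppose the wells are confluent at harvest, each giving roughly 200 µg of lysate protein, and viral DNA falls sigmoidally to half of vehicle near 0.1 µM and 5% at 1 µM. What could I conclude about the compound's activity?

You could conclude that Canocapavir inhibits the accumulation of capsid-associated HBV DNA in HepAD38 cells, with an EC50 near 0.1 µM and about 95% inhibition at 1 µM. Those two points imply a Hill slope of roughly 1.3 and an EC90 of roughly 0.6 µM.

Removing tetracycline switches on pregenomic RNA production, and that RNA must be packaged and reverse-transcribed to give nuclease-resistant DNA. The assay therefore measures productive replication inside intact capsids. Tetracycline-maintained wells define the background, entecavir confirms that the signal responds to replication inhibition, and matched DMSO accounts for the solvent.

Could the fall simply reflect dying cells? Losing 95% of the DNA that way would require most of the monolayer to be lost or severely impaired. Six days of such damage should leave sparse wells and much less protein, yet treated and vehicle wells are all confluent and yield about 200 µg. Mild stress could go unnoticed by those measures, but it is not a credible explanation for a twentyfold reduction. The curve reflects antiviral activity.

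The result fits the compound's action as a core protein modulator, since misdirected assembly prevents pregenomic RNA packaging and hence DNA synthesis. The DNA readout gives potency without identifying the blocked step, which is why entecavir, a polymerase inhibitor, also lowers it.

For the benchmark, normalise each run to its own vehicle wells, fit a four-parameter logistic curve, and report the geometric mean EC50 and its spread across the three runs, together with the confluence and protein yields. For the assembly work in these cells, use about 0.1 µM for partial inhibition and 1 µM for nearly complete inhibition.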